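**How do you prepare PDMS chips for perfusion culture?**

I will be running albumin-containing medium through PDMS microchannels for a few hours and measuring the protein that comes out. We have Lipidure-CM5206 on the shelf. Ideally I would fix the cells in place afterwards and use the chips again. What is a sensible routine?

The usual shortcut is to dissolve the polymer in ethanol, but channels coated that way can still pick up albumin like uncoated ones. You could lose protein while believing the walls were blocked.

You will get less adsorption with 0.5 wt% polymer in a 1:9 mix, by volume, of absolute ethanol and chloroform. Keep it in the fume hood, as chloroform is toxic. It also swells PDMS, so practise a brief coating on a chip you can spare and see whether it warps or comes unstuck. Get the chips completely dry, then autoclave at 120 °C for 20 minutes.

Reuse is workable. After methanol or paraformaldehyde, wash with ethanol and heat-sterilise, and albumin binding will stay low for several rounds. Keep an eye on the next cells in case any fixative lingers.

Only surfaces carrying the polymer benefit, so include a cell-free chip to see what the whole device removes at your albumin concentration. For your routine, go with ethanol/chloroform from the first batch.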